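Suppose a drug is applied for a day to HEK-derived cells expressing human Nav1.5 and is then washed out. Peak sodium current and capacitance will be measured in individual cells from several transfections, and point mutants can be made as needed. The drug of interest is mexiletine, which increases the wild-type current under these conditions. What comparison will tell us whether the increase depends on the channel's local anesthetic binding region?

A point mutant reports on one substitution, and substitutions within the same region can have different effects. After prolonged mexiletine and washout, current rises in F1760A but not in Y1767A. A surviving response in F1760A, the classic acute-block mutant, therefore cannot exclude the region. It follows that the design needs Y1767A and wild type, preferably with F1760A alongside.

Now consider each measurement. Current depends on cell size, so divide by capacitance. Expression varies among transfections, so split each between drug and vehicle. Drug in the bath blocks channels, so wash out after the 24-hour incubation. For tsA201 cells in 10% serum, 100 µM total mexiletine works, and the mutant pattern is known at only one concentration.

Current also depends on voltage control, availability and activation. Use 15 mM external sodium to keep currents manageable, and hold at −146 mV, corrected for junction potential, to keep channels available. Record full current–voltage curves, since shifted activation can conceal a small rise at one voltage.

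For each construct, define the response as:

R = mean peak density with drug − mean peak density with vehicle.

Use current magnitudes. R(wild type) must be convincingly positive, or there is no response for a mutation to remove. If it is not, change the preparation or dose.

Dependence on the residue is then measured by:

D = R(wild type) − R(Y1767A).

This is the construct-by-treatment interaction. Estimate it with cells nested within transfections, because cells from one transfection are not independent. Separate significance tests on the two responses do not test D.

Finally, D contains no measurement of binding. It could be positive because the drug has lost a site where it acts as a chaperone, or because altered folding, trafficking or gating prevents a rise. Check surface expression and gating, although normal results cannot prove binding. When D is reliably positive, conclude that Y1767 matters for the enhancement.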